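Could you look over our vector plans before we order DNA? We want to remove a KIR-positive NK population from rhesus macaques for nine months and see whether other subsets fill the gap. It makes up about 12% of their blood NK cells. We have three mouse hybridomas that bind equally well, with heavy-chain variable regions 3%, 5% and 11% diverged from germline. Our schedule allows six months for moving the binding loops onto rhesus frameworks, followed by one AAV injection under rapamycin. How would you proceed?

Take the 3% clone, keep its mouse variable domains intact, and try it as a chimera in a few animals without rapamycin.

The expectation that such a molecule will be rejected comes largely from vectored HIV broadly neutralizing antibodies, which often provoke anti-drug antibodies (ADA). They are exceptionally mutated, and ADA tends to increase with mutation, so they are a poor guide to your clone. A plain chimera can keep a subset depleted for roughly the period you need. Six months of grafting might only weaken binding, while rapamycin could change how the remaining NK cells expand.

Build the antibody on rhesus constant regions, with IgG1 carrying the LS half-life substitutions and a tag at the heavy chain's C terminus. Separate the chains with furin-P2A, drive them from a CMV enhancer/chicken beta-actin promoter, and include three miR-142 target sites in the 3′ UTR. Express the native and codon-optimized chains in all four pairings, then verify that the best producer still binds.

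Because KIRs vary so much, confirm binding to every target allotype in each candidate animal. Accept only AAV9-seronegative animals, and give 3 × 10^12 genome copies/kg of AAV9 over six intramuscular sites.

Provisionally, expect serum antibody to crest at about six weeks and level off in the tens of µg/mL, with wide variation. Blood depletion should be almost complete, and tissue depletion somewhat less so. Use anti-tag staining to expose coated survivors, and count KIR-positive CD8 T cells, which you may also lose. Measure ADA throughout, but return to your original plan only if it climbs as antibody levels crash and the subset reappears.

Experience so far covers a single antibody, in a setting where SIV could have blunted late ADA. Follow your uninfected pilot animals for the full nine months before relying on that duration.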